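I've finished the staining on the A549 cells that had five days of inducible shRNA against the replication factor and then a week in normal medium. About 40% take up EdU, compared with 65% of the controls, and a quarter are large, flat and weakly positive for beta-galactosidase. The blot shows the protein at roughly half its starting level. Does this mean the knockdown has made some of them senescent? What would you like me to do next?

Possibly in a minority, but you haven't shown it yet. Large, flat, beta-galactosidase-positive cells fit senescence, which is plausible after replication stress in a p53 wild-type line like A549. However, the protein is still at half its starting level, so the lower EdU could simply reflect continuing knockdown. The blot could also be averaging recovered cells with strongly depleted ones.

The question is whether the large cells stay arrested once the protein returns. I'd do the following next:

- Replate treated and control cells at the same low density in tetracycline-free serum, washing well. Residual inducer can prolong knockdown, and crowding can both lower EdU and give weak beta-galactosidase staining.
- Label with about 1 micromolar EdU for 48 to 72 hours, since a short pulse misses slowly cycling cells. Co-stain for the replication factor, if the antibody allows, and for p21 or lamin B1. Skip p16, which is deleted in A549.
- Repeat the blot and staining at two and three weeks after washout. Score at least 200 cells per condition, recording the large ones separately, and stain for beta-galactosidase side by side at pH 6 without CO2.
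- Seed 300 to 500 cells per well in six-well plates and count colonies after 10 to 14 days, to measure lasting loss of proliferative capacity.

Include uninduced cells, an induced non-targeting shRNA and a positive control, such as 10 micromolar etoposide for two days followed by five days of recovery.

Large cells that have regained the protein but remain EdU-negative, with high p21 and low lamin B1, would be good evidence of senescence, worth confirming with a second hairpin. If they resume dividing, the arrest was reversible. If the protein stays low, rescue with an shRNA-resistant construct would help settle it.

Photograph a few marked fields every couple of days too, because dividing cells will overgrow arrested ones and can make the culture look as though it has recovered.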